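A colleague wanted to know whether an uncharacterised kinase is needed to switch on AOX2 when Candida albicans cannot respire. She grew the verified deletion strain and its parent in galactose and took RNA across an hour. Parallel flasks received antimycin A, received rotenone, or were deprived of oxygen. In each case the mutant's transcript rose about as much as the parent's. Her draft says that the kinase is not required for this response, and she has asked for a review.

Her conclusion is sound. A preserved response misleads when the compound has its own way of activating the promoter, which carries on after the respiratory relay is removed. Cyanide does this at AOX2 through Zcf2, and a claim resting on cyanide alone would need further controls.

Her claim rests on two unrelated inhibitors that act at different complexes, and on oxygen withdrawal, which adds no compound at all. They agree. A shared chemical side effect is therefore not a credible explanation, and there is no reason to delay the draft for more strains.

She should finish the analysis in the ordinary way. After converting the qPCR values to linear relative expression, she should subtract each strain's untreated value from its treated value and divide the mutant's increase by the parent's. She should show that ratio for each treatment at matched times, with the variation among biological replicates. Ratios close to one support her sentence as written, for the conditions she tested. The words "not required" are well chosen, because a deletion cannot exclude a redundant contribution.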